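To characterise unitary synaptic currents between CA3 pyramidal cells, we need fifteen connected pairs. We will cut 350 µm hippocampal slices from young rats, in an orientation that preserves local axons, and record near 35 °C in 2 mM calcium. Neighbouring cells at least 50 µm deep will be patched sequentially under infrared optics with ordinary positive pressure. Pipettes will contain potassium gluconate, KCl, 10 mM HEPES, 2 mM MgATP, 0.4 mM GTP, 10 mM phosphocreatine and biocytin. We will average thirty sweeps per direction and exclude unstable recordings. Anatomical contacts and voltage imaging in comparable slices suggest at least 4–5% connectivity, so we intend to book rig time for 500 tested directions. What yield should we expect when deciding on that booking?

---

At 4–5% connectivity, 500 directions would give 20–25 connections, with roughly a one in ten chance of missing fifteen at the lower rate. That assumes patching leaves synapses as functional as they are during imaging.

Slicing cuts axons, but your estimate comes from comparable slices, so that loss is already included. Warm recording in 2 mM calcium should support release, and thirty sweeps are enough: even at a release probability of 0.2, only about one connection in a thousand would fail every time. Averaging also reduces noise more than fivefold.

Positive pressure, however, sprays internal solution over the very cells you will test. Its potassium depolarises them, but clears quickly after sealing. The ATP is more troubling, because outside cells it is a potent signal. Even diluted a hundredfold, 2 mM leaves 20 µM, which extracellular enzymes rapidly convert to ADP and adenosine. Adenosine suppresses glutamate release at CA3 synapses through A1 receptors at around micromolar levels. It should clear reasonably soon, but ATP and ADP also draw microglial processes towards the site within minutes, which could disturb nearby contacts for longer. Sequential patching doses the area twice, and a synapse silenced before your first sweep would look like a stable, unconnected pair. Neither anatomy nor voltage imaging involves this exposure.

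I cannot calculate the loss from these concentrations, but a twofold reduction would leave ten to twelve connections, and a fourfold reduction five or six.

For the protocol as written, I would budget on roughly 1–2%, or five to ten connected pairs, meaning up to 1,500 directions to reach fifteen on average. I think a shortfall is more likely than not, though its size and mechanism are uncertain. Fill the pipette tips with ATP-free internal and backfill with your usual solution, approaching promptly, and review the yield after about 200 directions before fixing the booking. You should have eight to ten connections by then if the higher estimate holds.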